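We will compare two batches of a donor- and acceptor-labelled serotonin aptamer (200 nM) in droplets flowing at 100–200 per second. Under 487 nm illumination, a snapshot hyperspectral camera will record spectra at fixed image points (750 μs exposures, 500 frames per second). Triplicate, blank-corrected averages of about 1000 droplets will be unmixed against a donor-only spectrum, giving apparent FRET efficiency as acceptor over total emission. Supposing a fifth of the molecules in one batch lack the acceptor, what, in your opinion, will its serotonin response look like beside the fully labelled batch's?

Let's start with what each droplet emits. In the incomplete batch, four fifths of the molecules behave normally, while the rest give donor light whether or not they bind serotonin. Unmixing cannot separate that light from the donor emission of intact molecules, so it stays in our denominator, and blank correction won't remove it.

We might worry about motion, since droplets travel during the 750 μs exposure. To bias our ratio, though, movement would have to affect donor and acceptor wavelengths differently. A snapshot camera collects them simultaneously, and each exposure covers only about 8–15% of a droplet cycle. Catching an edge changes both intensities together, so blur should largely cancel.

What cancels less exactly is brightness. If an unquenched donor gives more detected light than a FRET pair, it counts for more than its share. At 1.5 times the brightness, for example, our scaling factor would be 0.73 instead of 0.80.

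We should therefore see a response in the same direction, with the baseline, plateau and serotonin-induced change all at roughly 80% of the fully labelled batch's values. An illustrative rise from 0.30 to 0.50 would become 0.24 to 0.40. Provided the acceptor-free molecules bind normally, the midpoint will be essentially unchanged, and the normalised curves should nearly overlap.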